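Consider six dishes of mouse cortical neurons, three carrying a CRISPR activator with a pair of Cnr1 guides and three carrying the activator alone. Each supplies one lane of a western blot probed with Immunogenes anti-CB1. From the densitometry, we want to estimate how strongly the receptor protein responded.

Conventional densitometry takes the darkest band or the sum, assuming all bands scale together, which knockout validation never establishes. Here the faint ~45 kDa band, a fraction f of control signal, grows F-fold, typically two to five. The dominant ~33 kDa remainder stays approximately constant. The total therefore changes by fF + (1 − f), only 1.3 if f = 0.15 and F = 3.

To recover F, divide the upper band's unsaturated, loading-normalized intensity by its control mean. Report the lower band likewise. Laboratories' findings conflict, so test this pattern in independent cultures.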